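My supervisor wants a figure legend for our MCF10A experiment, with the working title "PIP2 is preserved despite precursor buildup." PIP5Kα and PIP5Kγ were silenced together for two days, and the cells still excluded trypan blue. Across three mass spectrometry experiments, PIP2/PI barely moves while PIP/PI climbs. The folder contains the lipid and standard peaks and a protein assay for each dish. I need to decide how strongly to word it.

"Preserved" is a claim about PIP2 per cell, whose fold change is the ratio's fold change multiplied by that of PI per cell. If PI slipped by 15%, our flat ratio would mean 15% less PIP2, and steady PIP would look about 18% higher. Silencing both kinases can lower PI without killing cells, although I don't know whether it does in MCF10A.

So the legend waits until I have compared PI over its standard within each experiment, using protein to judge input. If the confidence interval excludes a drop that matters, the ratios stand.

Failing that, I will use standard-corrected lipid per unit protein, which may be too noisy. Replicates per group for 80% power come to roughly 16 × (CV/d)². A control coefficient of variation of 0.15 and a change of 0.15 would require sixteen.

If our three cannot settle it, I will write "undetermined" and propose half-hour dose series with two pan-PIP5K inhibitors, verifying PI there too. I won't suggest compensation until we know that PIP2 is maintained.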